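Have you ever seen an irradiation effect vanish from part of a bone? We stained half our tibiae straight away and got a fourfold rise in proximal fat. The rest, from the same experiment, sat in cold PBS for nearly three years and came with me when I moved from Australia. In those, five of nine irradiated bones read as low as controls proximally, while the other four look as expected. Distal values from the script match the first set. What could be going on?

Most likely those five ruptured through the proximal cortex and lost marrow, which spares distal values. Long storage and flying are suspected causes, neither proven. Alternatively, lipid can leak or oxidise and stop binding osmium, or trapped air can block the stain.

Check every stored bone's raw proximal slices, blinded, with the faint cortex visible. A split wall with missing marrow means rupture, which restaining won't fix. In intact bones, black voids mean air, so degas in PBS under gentle vacuum (try one first) and restain. A bright rim suggests poor penetration, so open the shaft and restain. Bright droplets that went uncounted mean the script's region or threshold needs correcting.

If the marrow is uniformly grey, section it. Plentiful unstained adipocyte outlines would show that the fat was there, and you can count those instead. Keep the promptly stained set as your result, and report the stored set separately, using only intact bones for proximal and total fat. Keep distal values if ruptured and intact bones agree.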